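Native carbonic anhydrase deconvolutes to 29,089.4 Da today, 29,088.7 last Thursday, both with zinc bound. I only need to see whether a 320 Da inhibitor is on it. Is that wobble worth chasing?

No. A 0.7 Da shift is about 24 ppm, which is ordinary for native spectra given small differences in calibration, desolvation and deconvolution. Your inhibitor adds over 400 times that, so look for a peak near 29,409 Da, or about 32 m/z higher at 10+.

Run the protein alone and with inhibitor in the same session. Around 5 µM protein with 10 µM inhibitor is a good start, with DMSO matched and at or below 1%.

Keep the source and collision voltages gentle, since losing the inhibitor in flight is the bigger risk. If you see no complex, lower them and try acetazolamide (222 Da) as a positive control. If you see a second or third inhibitor adding on, reduce its concentration, as that usually means nonspecific binding.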